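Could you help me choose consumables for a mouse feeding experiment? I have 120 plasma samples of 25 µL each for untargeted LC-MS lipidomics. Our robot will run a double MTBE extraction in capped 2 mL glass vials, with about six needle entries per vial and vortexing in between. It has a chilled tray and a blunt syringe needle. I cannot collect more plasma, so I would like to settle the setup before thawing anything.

Most people would try PTFE/silicone septa first, because they reseal and look inert. Your six entries would fracture the facing, however, and MTBE would wash polysiloxanes out of the silicone during mixing. Those can suppress lipid signals and waste fragmentation scans. I suggest this plan instead.

1. Order unbacked PTFE discs. Expect polysiloxane peaks around a hundred times smaller, although this may vary with supplier and puncture count.
2. Exchange the blunt needle for a conical side-port one (point style 5), so that it does not core the discs and clog.
3. Set the tray to about 4°C and schedule short waits, because the discs stay open once pierced. Add labeled standards before extracting.
4. Rehearse the entire program on blanks with both closures, comparing the ion series at 74.019 Da intervals. Look for leaks and debris, and weigh pierced vials over your longest wait.
5. Check recovery, linearity, precision, and carryover with spare plasma before thawing your samples.

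Move anything you intend to store into freshly sealed vials.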